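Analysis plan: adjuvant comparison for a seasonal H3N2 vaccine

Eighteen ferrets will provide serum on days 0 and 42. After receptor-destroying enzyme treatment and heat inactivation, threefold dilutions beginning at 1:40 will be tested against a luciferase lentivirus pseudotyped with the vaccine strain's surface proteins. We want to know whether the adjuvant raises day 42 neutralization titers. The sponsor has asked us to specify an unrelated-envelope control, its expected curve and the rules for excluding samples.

We will use RdPro, a modified RD114 envelope, as the provisional control, and will specify its expected curve only after a pilot. The conventional choice, VSV-G, is reasonable for mouse sera but can be neutralized nonspecifically by ferret sera despite enzyme and heat treatment. Its infectivity may be low in concentrated serum and recover on dilution. A rule demanding a flat VSV-G curve could therefore exclude animals with valid titers.

**Pilot.** Both bleeds from four animals will be tested against RdPro, VSV-G and the H3N2 reporter at every dilution, with particular attention to 1:40. Cells, backbone and serum preparation will match the main assay. Support for RdPro is limited, and the strength and frequency of VSV-G inhibition are unknown, so both candidates must be measured.

**Calculation.** For each virus separately, percent infectivity will be 100 × (luminescence with serum − background) / (luminescence without serum − background).

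**Acceptance.** A control qualifies if it remains near 100% without a concentration-dependent trend. The tolerance will come from the variation among no-serum replicates. We will then lock the expected curves and exclusion rules, and requalify the control after any change in serum source or preparation.

**Interpretation.** Three patterns will be handled as follows.

- A decline in VSV-G, with flat RdPro and no day 0 activity against H3N2, will be treated as probably peculiar to VSV-G. The titer will be retained.
- A decline in both controls will prompt checks for cytotoxicity or general inhibition.
- Day 0 activity against H3N2 will prompt checks for residual inhibitors or previous influenza exposure.

**Contingency.** If only VSV-G is obtainable and it is inhibited, specificity will be judged from paired day 0 sera. Normalization will remain against no-serum wells, because dividing by an inhibited control understates neutralization.

**Endpoint.** We will fit the dilution giving 50% infectivity and compare log titers between the groups.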